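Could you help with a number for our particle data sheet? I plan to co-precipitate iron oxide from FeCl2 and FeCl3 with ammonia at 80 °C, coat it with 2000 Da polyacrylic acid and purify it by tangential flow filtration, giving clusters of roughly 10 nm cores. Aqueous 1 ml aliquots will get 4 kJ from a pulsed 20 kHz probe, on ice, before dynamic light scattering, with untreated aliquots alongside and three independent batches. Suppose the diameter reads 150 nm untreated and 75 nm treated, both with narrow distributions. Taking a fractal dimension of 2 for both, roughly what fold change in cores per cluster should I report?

Report roughly a fourfold decrease in cores per cluster.

For a fractal cluster, the number of cores scales as the ratio of cluster diameter to core diameter, raised to the fractal dimension. With the same cores and packing before and after treatment, the core size and prefactor cancel, leaving (150/75)² = 4.

That cancellation would fail if sonication broke or eroded the cores themselves, and 4 kJ in 1 ml is a substantial dose. However, cavitation breaks clusters at the weak contacts between particles. A 10 nm oxide crystal is far too small for the surrounding flow to load it anywhere near its fracture strength, and little iron oxide will dissolve in cold water near neutral pH. Treating the cores as unchanged is therefore sound.

The narrow distributions also make the two light-scattering diameters reasonable to compare. For the data sheet, you could write: “Sonication reduces the hydrodynamic diameter from 150 to 75 nm, corresponding to approximately fourfold fewer cores per cluster, assuming a fractal dimension of 2.”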